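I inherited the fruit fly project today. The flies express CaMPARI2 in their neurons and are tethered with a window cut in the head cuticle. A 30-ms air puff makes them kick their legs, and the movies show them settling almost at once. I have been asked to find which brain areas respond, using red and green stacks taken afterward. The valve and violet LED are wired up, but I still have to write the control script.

A rushed map could make responsive areas look silent, simply because I flashed as soon as the kick ended. After a short burst, CaMPARI2 tends to convert best with light beginning 500-750 ms after the stimulus. At 250 ms, I should expect less label and more scatter, possibly because calcium and the indicator both need time to respond.

That range comes from zebrafish, and labs disagree about how well it carries over, so my first job is a timing pilot. I will pick known mechanosensory areas in advance, confirm that they are green, and start 250-ms flashes at 250, 500, 750 or 1,000 ms, with about ten flies per setting. I will measure irradiance and begin with roughly 100 puffs, 45 s apart.

Control flies will get flashes that finish as each puff starts, and I need their kick rates to match. With R as an area's red/green ratio, my score is log2(R / median control R). The onset giving high scores with little scatter goes into the script.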